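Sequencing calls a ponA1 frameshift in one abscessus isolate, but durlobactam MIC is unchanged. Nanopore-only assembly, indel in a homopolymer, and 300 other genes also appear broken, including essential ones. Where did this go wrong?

It almost certainly went wrong in the assembly consensus. Homopolymer indels are the classic Nanopore error, and a viable isolate can't have lost multiple essential genes. Treat ponA1 as intact until shown otherwise.

The likeliest cause is older chemistry or fast basecalling, followed by missing or mismatched polishing, then low depth. Check the run report and the read pileup at ponA1. Mixed homopolymer lengths suggest error, although systematic miscalls can also look unanimous.

If you have the raw signal, rebasecall with the Dorado super accuracy model for your chemistry, reassemble with Flye from at least 50-fold coverage, and polish with the matching Medaka model. If many broken genes remain, particularly with R9.4.1 data, add about 50-fold Illumina coverage and polish with Polypolish and Pypolca. Reannotate and expect the pseudogene count to fall to tens, with essential genes restored. Avoid reference-guided frameshift correction, which can erase real mutations.

For a quick answer on ponA1 alone, amplify about 500 bp around the site with a proofreading polymerase and GC buffer, then Sanger sequence both strands. If the indel holds up, check its position, since a late frameshift may leave the catalytic domains working. In that case also measure the durlobactam MIC by agar dilution, because PonA1 loss can cause resistance on agar while barely changing the broth MIC. Hold any other variant calls from this assembly until it is corrected.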